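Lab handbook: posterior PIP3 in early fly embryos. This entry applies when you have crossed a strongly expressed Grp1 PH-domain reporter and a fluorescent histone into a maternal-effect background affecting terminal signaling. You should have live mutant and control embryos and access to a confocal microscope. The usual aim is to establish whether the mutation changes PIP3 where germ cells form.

1. Glue embryos posterior end down to resolve individual buds. Overall polar brightness misleads, because the reporter can persist and widen without Torso, conceivably through binding other lipids.
2. Record 20 µm stacks at 60×, with 1 µm spacing, every 30 seconds. A snapshot may miss the difference.
3. Set cycle 10 metaphase as zero and retain the previous 300 seconds, so that stages match.
4. Segment buds and nuclei. Use eroded bud minus nucleus as cytoplasm, and dilated minus eroded bud as membrane. Retain membrane pixels above 105% of mean perinuclear cytoplasm to isolate the rim.
5. Divide raw mean membrane by raw mean cytoplasm. Average the buds, because embryos are the replicates.
6. Plot every frame, but prespecify metaphase for a Mann–Whitney test of Torso loss, which may be undetectable shortly beforehand. Pilot other perturbations separately.
7. Include true wild type, since gcl heterozygotes run high, plus gcl mutants as a high control and a membrane marker for geometry.
8. Treat ratios as relative. Supporting evidence is limited, so vary the threshold and recheck with weaker expression.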